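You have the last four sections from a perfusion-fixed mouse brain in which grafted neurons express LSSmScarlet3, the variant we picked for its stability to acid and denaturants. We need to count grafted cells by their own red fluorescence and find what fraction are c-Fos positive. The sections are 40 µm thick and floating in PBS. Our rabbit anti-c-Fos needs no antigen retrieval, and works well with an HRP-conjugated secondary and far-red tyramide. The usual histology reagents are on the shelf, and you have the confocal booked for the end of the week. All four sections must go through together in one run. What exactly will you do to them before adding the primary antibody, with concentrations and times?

These sections must give you two signals, and they are not equally replaceable. The c-Fos signal will be amplified, but the red fluorescence is limited to the protein already there. Any cell that fades below detection drops out of your count, and you have no spare tissue.

The customary step before tyramide is to quench endogenous peroxidase, often with 0.3 percent hydrogen peroxide for thirty minutes. That is about 100 millimolar oxidant, and it crosses a 40 µm section in seconds. Resistance to acid and denaturants tells us that the protein holds its fold, but says little about whether its chromophore survives oxidation. Fading is therefore a risk, although I cannot say how large.

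What would quenching buy? Most troublesome peroxidase activity in brain comes from red blood cells, and perfusion should have removed most of them. Those remaining, along with any inflammatory cells near the graft, may deposit tyramide, but mainly on themselves. You are scoring nuclei inside red neurons, so that background should be distinguishable in thin confocal planes. Quenching offers a small gain against a possibly irreversible loss.

Doesn't the tyramide reaction itself contain peroxide? It does, but typically around 0.0015 percent for ten minutes, roughly six hundred times less exposure, which I would accept. Triton should be harmless because fixation has anchored the protein, and antibody penetration can be handled with a long primary incubation. Your antibody needs no retrieval, so there is no reason for heat, and methanol would only add another hazard.

I would omit the peroxide quench entirely. Wash all four sections three times for ten minutes in PBS, then rock them for one hour at room temperature in PBS containing 0.3 percent Triton X-100 and 5 percent normal serum from the secondary's host species. Move them straight into primary diluted in that buffer. Keep them shielded from light, and later add DAPI so that you score only nuclear c-Fos. I am fairly confident this will preserve the count with tolerable background.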